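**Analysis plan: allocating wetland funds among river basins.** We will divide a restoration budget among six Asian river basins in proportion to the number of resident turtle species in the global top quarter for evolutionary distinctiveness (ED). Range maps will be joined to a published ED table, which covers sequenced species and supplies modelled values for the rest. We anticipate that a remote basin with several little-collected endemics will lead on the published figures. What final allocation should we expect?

**Data and expectation.** ED values arise either from branch lengths or, for species outside the phylogeny, from imputation. Tree-derived turtle scores generally stay similar on recalculation, while many imputed scores come down. If the remote basin's lead rests on imputed endemics, its share may therefore shrink. Counting directly from the table would conceal that dependence. Because results vary between labs and some methods underestimate, we will test for movement in both directions.

**Procedure.**

1. We will tag all imputed species, however low they rank, and record the method used.
2. We will extend the best-sampled phylogeny into a set of dated trees covering all turtles.
3. We will calculate root-to-tip sums of branch length divided by descendant species count, and rank species by their medians.
4. We will compare old and new values within each score class. Shifts among imputed species alone will prompt their reassessment, while wider shifts will prompt a review of dating, sampling and taxonomy.

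**Decision rule.** Funds will follow the basin counts obtained from the recalculated top quarter.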